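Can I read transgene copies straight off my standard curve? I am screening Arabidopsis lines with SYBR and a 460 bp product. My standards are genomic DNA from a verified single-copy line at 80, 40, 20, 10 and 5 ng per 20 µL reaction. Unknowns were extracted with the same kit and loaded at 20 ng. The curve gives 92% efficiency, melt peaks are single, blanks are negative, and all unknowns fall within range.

Yes, you can. Long SYBR products can give inflated counts when the standards hold almost no total DNA, as with plasmid diluted in water, and so amplify less efficiently than the samples. That situation calls for carrier DNA in the master mix. Your lowest standard already supplies 0.25 ng/µL of genomic DNA, and your unknowns supply 1 ng/µL, so no template well is short of DNA and carrier has nothing to fix. Fit Cq against log10 copies, interpolate the unknowns, and normalize to your reference gene as usual.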